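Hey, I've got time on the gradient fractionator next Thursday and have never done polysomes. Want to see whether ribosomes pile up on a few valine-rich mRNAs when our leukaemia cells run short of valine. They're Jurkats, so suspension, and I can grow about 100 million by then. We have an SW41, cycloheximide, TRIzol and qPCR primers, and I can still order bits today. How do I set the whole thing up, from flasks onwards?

I'd compare 2 hours without valine against add-back, using 20 million cells per gradient, in duplicate. Today, order valine-free RPMI, dialysed FBS, valine, RNase inhibitor, TRIzol LS, luciferase spike-in RNA and SW41 tubes.

Keep cultures below 1 million/mL. On Wednesday, layer 10 to 50% sucrose gradients in 20 mM Tris pH 7.5, 100 mM KCl, 5 mM magnesium chloride and 100 µg/mL cycloheximide, and refrigerate overnight.

On Thursday, wash twice and resuspend in warm medium with 10% dialysed FBS, with or without 20 mg/L valine. After 2 hours, add 100 µg/mL cycloheximide, chill, pellet and wash in cold PBS with cycloheximide. Lyse for 10 minutes on ice in 500 µL sucrose-free gradient buffer with 1% Triton, 1 mM DTT and RNase inhibitor. Clear at 16,000 g for 10 minutes, save 10% as input and load equal A260 units. Spin balanced tubes at 36,000 rpm for 2 hours at 4 °C, with all six buckets attached.

Collect twelve fractions, spike equally, extract and reverse transcribe equal volumes. Plot each transcript's percentage per fraction alongside valine-poor controls of similar coding length.

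Starvation also reduces initiation, so stalled transcripts may merely stay heavy while controls move lighter. Confirm with harringtonine run-off, or use ribosome profiling for codon positions. If your targets behave like the controls, check valine tRNA charging before ruling out stalling, since withdrawal may stress cells yet leave enough valine for elongation. Practise fractionating a spare gradient first.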